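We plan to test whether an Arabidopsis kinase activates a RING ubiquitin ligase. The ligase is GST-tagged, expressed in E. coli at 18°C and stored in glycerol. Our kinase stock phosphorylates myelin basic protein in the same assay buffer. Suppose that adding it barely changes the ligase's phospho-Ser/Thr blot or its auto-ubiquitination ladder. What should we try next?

Most people would blame a dead kinase, but yours works on another substrate in that buffer.

I would look at the control, which counts as untreated only because you add nothing to it. If a sample has received the same input elsewhere, more will do little, however powerful that input is. Wheat lacking a zinc storage transporter sets no grain with or without added zinc, because ordinary compost already holds enough to poison its flowers.

Your ligase grows up in a bacterium with Ser/Thr kinases of its own. Any phosphate they attach could raise both baselines, and you might discard a real activator. A ligase with no kinase domain can apparently leave E. coli phosphorylated enough to be active, though nobody knows how often.

So lower the baseline yourself. Reserve some untreated protein, and incubate another portion with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, raising the dose until the signal stops falling. Carry a mock without phosphatase alongside. Repurify, then give the stripped ligase your kinase and 0.2 mM ATP for an hour at 30°C, with a kinase-dead control. Compare untreated, mock, stripped and rephosphorylated samples for phospho-signal per tag signal and for activity. If both fall and then return, phosphorylation probably promotes activity.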